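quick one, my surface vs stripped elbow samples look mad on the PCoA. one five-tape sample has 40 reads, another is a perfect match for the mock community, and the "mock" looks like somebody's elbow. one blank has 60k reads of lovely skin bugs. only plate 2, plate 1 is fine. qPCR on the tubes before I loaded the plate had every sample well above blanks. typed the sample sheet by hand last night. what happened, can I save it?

Most likely plate 2's sample sheet doesn't match the wells, and that's usually fixable. The 40-read "sample" is probably your blank, and the 60k "blank" a real elbow.

1. Compare the sheet with your bench map and index layout, looking for swaps, a shifted row, or rows entered as columns.
2. Use the apparent mock and blank as landmarks. If the sheet is right, see whether a rotated plate or loading offset explains both.
3. If one correction explains everything and fits your records, save the original sheet, fix it and demultiplex again. Check every well, because swapped elbows won't stand out.
4. If nothing fits, remake plate 2 from the tubes, which your qPCR suggests are fine.

Don't relabel by PCoA position, as that builds in the answer you're testing.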